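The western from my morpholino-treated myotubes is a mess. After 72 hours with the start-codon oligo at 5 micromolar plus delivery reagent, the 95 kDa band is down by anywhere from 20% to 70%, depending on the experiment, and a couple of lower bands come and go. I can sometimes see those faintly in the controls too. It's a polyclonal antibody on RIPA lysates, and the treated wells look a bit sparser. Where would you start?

I'd start with the cultures, because sparser wells and variable knockdown suggest delivery toxicity and uneven uptake. Losing myotubes can also lower a differentiation-dependent protein without any real knockdown. Since the lower bands appear in controls too, they're probably degradation products or cross-reactivity.

Run one plate with untreated cells, reagent alone, control oligo plus reagent, and your oligo at 1, 2.5 and 5 micromolar, all starting on the same day of differentiation. Photograph the wells before harvest. If reagent alone thins them, halve it or shorten the exposure. If the control oligo adds toxicity, lower the oligo dose. If only yours does, you have either a real phenotype or an off-target effect, which a second, non-overlapping oligo should help separate. Heat the stock at 65 °C for ten minutes beforehand, as morpholinos can come out of solution in storage.

At harvest, rinse away dead cells, lyse on ice with fresh protease inhibitors, and denature an aliquot immediately. Load equal protein, around 10 to 20 µg, and normalise to a total protein stain. Include 100%, 50% and 25% loads of control lysate to check that the signal is linear, and probe for myosin heavy chain to see whether differentiation is comparable. You can do those last checks on your existing lysates today.

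If the lower bands disappear with fresh handling, they were degradation. If they persist, try an antibody against another epitope. I'd only pursue downstream initiation if one consistently rises as the 95 kDa band falls. In that case, if the start codon lies in an internal exon, run RT-PCR from the exons on either side, since the oligo may be causing that exon to be skipped.

Should healthy cultures still give weak knockdown, check uptake with a fluorescent oligo, looking for diffuse cytosolic and nuclear signal. With good uptake, extend to five days, since the protein may be long-lived. With poor uptake, try a Vivo-Morpholino or siRNA.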